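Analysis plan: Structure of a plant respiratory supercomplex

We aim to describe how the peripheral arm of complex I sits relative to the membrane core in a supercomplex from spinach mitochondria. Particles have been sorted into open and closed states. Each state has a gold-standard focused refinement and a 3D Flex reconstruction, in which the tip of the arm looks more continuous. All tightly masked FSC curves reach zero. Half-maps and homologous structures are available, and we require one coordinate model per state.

Each state will be assessed separately, since one may be affected by overfitting while the other is not. The masked curves cannot decide this. The deformation model common to both half-maps may correlate their noise, and masking out the solvent can hide the result. Noise substitution only addresses correlation due to the mask.

1. We will compute FSC = Re Σ(F₁F₂*) / √(Σ|F₁|² Σ|F₂|²) per shell from the Fourier coefficients of the unfiltered half-maps. Flexible and focused reconstructions will each be evaluated unmasked and with an identical tight mask.

2. The deciding readout will be the unmasked curve, inspected through to Nyquist. We will flag any high-frequency plateau, bump or rise missing from the focused control and record its onset. If the control shares it, we will investigate common causes, starting with duplicate particles.

3. We will compare local resolution and density between maps for the membrane core and each mobile segment of the arm.

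4. An unflagged state with a clean curve and improved density will be refined against its flexible map, to local resolution.

5. In a flagged state, we will not interpret flexible-map detail at or finer than the onset. That map will support only mobile segments resolved at clearly coarser resolution, after low-pass filtering to their local resolution or slightly coarser. Homologous structures will be fitted with distance restraints and no side-chain interpretation. The complete model will then be refined against the focused map under reference restraints.

6. We will verify helix placement in the filtered density and calculate model-map FSC against the focused map. The report will show masked and unmasked curves and tabulate the supporting map for each region.

No fixed resolution cutoff is specified, because the evidence is too limited to supply one. We will not present a clean unmasked curve as proof that a map is free of bias.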